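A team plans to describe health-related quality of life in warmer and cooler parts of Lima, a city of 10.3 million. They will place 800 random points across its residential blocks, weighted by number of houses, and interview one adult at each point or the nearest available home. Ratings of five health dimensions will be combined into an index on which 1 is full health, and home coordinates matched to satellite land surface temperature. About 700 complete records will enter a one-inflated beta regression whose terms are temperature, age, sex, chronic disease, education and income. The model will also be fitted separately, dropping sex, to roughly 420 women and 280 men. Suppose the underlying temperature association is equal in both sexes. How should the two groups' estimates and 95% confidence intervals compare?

I start with what splitting the sample changes. Both models estimate the same underlying association, and dropping sex loses nothing because it is constant within each group. With similar temperature ranges and score variability, standard errors scale with the inverse square root of sample size. The square root of 420/280 is about 1.22.

I wonder whether neighbours' similar health could make the intervals too narrow. However, these are 800 separately drawn points across a huge city, with one adult each, so few respondents will share a block. Broader neighbourhood similarities may remain, but income, education, age and chronic disease should absorb much of them, leaving mostly individual variation. To reverse the comparison, dependence would have to inflate the women's variance about 50% more than the men's, which is implausible when both come from the same areas.

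I also consider the ceiling at full health. Only people scoring below 1 inform the beta component, so if men report full health more often, they lose more information there. For illustration, if half the women and 40% of the men score below 1, the width ratio becomes roughly 1.37. That changes the size of the gap but not its direction.

I therefore expect similar estimates, differing by sampling error, with substantially overlapping intervals and the men's roughly 20–25% wider, perhaps somewhat more in the beta component. Both will be wider than the pooled interval. The women's could exclude zero while the men's includes it, without indicating any sex difference.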